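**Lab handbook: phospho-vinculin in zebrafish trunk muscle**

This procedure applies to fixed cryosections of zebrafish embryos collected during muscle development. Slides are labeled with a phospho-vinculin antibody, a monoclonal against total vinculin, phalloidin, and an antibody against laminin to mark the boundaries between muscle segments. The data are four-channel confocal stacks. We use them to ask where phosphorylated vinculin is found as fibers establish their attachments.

1. **Outline complete fibers with phalloidin and attachment zones with laminin.** Do not restrict measurement to total-vinculin staining. In developing mouse heart, V9131 and V4505 fail to mark the largely cytoplasmic, punctate pY822 pool, possibly because its conformation differs. Whether this carries over to fish must be tested.

2. **Check that the phosphosite is conserved, then run a control lacking the phospho-epitope.** Loss of staining in a non-phosphorylatable mutant is the strongest evidence of specificity. Otherwise, use phosphatase and a second phospho-antibody, and note the weaker support.

3. **Examine single optical planes through fiber interiors.** Thick projections blur small puncta into their surroundings.

4. **Compare the two vinculin channels only after validation.** Specific phospho-signal that stands alone suggests that the monoclonal misses a pool. Mismatch alone is no reason to reject a slide.

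5. **Subtract background and report whole-fiber intensity, plus the attachment-zone mean divided by the interior mean.** Take thresholds from the negative controls. These measures remain meaningful even if the antibodies see different molecules, whereas a pixelwise phospho-to-total ratio does not.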